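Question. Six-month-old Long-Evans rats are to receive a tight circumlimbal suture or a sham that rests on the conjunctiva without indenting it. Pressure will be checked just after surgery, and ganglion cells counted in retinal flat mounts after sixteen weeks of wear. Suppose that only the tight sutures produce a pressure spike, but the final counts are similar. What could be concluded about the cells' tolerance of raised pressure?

Model answer. The only baseline is itself a lasting intervention. Whenever a comparator moves the outcome in the same direction as the treatment, their difference understates the effect. In infected mice, for example, the solvents carrying a drug can themselves curb bacteria and inflammation, making the drug look weak beside solvent alone.

Here the active comparator is the close-fitting sham. It seems to tighten with time, and can take pressure from about 10 mmHg to 20 or more within three to five weeks, even in fully grown eyes. Both groups may therefore have lost cells, and similar counts cannot establish tolerance.

An interpretable experiment needs very slack sham loops, visibly clear of the conjunctiva between anchors once the knot is finished. A normal postoperative reading cannot distinguish slack from snug, so all groups need weekly awake pressures at a fixed time of day. Shams should pass a preset rule, such as at least 80% of readings below 20 mmHg, and exclusions should be reported.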